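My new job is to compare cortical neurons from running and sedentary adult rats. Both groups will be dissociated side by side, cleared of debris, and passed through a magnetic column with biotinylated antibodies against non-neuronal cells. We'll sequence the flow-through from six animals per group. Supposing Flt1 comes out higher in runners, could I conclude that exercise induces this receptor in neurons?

Batch effects are the obvious worry, but processing the groups together covers that. What bothers me is that the sample is defined by what we remove. Anything poorly tagged stays in, and a change in its numbers looks like a change in expression.

Endothelium is rich in Flt1. If more of it slipped through from runners, I'd report neuronal induction even if no neuron had changed.

In adult mouse brain, the non-neuronal cocktail can reach 90% purity but can also leave endothelium or oligodendrocytes. Results vary between labs, and for rat this is only a suspicion. I'll therefore pilot both groups, measuring Cldn5, Pecam1 and Olig2 against Map2 by RT-qPCR. The mouse remedy for lingering endothelium, on thin evidence, is 10 µL of CD31 MicroBeads alongside the anti-biotin beads, so I'd need to titrate a rat-reactive equivalent. For oligodendrocytes I'd try anti-O4 depletion first. I'll measure RNA too, and use low-input libraries throughout if any sample falls below about 100 ng.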